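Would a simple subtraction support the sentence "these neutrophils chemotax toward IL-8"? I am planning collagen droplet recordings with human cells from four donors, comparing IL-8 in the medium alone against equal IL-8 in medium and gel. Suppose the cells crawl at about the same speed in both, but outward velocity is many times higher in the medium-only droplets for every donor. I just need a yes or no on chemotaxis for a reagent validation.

Yes, in that case subtraction would support your sentence.

The time to worry is when the outward response is about as small as the movement in the control. Human neutrophils drift slightly outward in collagen droplets even with equal attractant on both sides, so subtracting the control could bury weak chemotaxis. It is still undecided whether the drift comes from attractant adsorbing to collagen or from a bias that involves no gradient.

Your supposed response is far above the drift at similar speeds, and you only need evidence that chemotaxis occurs. If the drift is a bias, subtraction properly removes it. If it is real chemotaxis, subtraction makes your test conservative. A clear excess means chemotaxis in either case.

Record both conditions for 20 minutes immediately after adding medium, with the same frame interval and analysis window. Calculate the mean change in distance from the center per minute, and subtract the uniform value from the medium-only value within each donor. Show the paired differences alongside the speeds, and if they look as you describe, state that the cells chemotax.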